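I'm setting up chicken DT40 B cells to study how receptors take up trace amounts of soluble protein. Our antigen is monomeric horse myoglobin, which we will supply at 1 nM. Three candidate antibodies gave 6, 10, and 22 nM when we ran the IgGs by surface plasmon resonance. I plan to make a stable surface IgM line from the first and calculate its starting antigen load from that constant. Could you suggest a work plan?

An affinity measured on soluble IgG does not necessarily carry over to surface IgM, even for monomeric antigen. Clones this close could change places, although how often that happens is unknown.

Express all three in receptor-negative DT40 cells and gate on equivalent surface IgM using a Fab. Titrate singly biotinylated myoglobin to saturation, washing quickly and uniformly. After background subtraction, divide the 1 nM signal by the maximum. Use that fraction to pick your clone and estimate its load. Confirm retention with an unlabeled myoglobin chase, taking half-life as 0.693/koff.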